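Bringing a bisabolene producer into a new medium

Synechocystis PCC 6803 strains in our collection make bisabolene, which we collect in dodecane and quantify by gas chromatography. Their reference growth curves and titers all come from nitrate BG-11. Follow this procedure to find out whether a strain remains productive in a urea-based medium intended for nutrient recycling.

A quick trial could blame urea for losses caused by the collection solvent. Dodecane can be almost harmless on nitrate yet hold back dilute cyanobacteria on urea, sacrificing more product than early collection gains. The evidence comes from one Cyanothece strain, so test whether Synechocystis responds similarly.

1. Prepare washed cultures in both media, matching each 1 mM urea with 2 mM nitrate so that nitrogen supply is equal.
2. Assign triplicates in each medium to 20% (v/v) dodecane at inoculation, at 72 hours or never. The delay gives sensitive cells a head start when they are probably producing little.
3. Divide each overlaid culture's growth by its overlay-free control's growth to isolate the solvent's effect.
4. Total the bisabolene in the remaining overlay and earlier samples, then divide by culture volume. Per-cell yields can hide stunting.
5. Adopt the delay if it raises this titer. If inhibition persists, test later addition or denser inoculation. If immediate addition leaves growth intact, keep it, since waiting has no demonstrated benefit there.
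6. Repeat after every medium change, because tolerance may not transfer.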